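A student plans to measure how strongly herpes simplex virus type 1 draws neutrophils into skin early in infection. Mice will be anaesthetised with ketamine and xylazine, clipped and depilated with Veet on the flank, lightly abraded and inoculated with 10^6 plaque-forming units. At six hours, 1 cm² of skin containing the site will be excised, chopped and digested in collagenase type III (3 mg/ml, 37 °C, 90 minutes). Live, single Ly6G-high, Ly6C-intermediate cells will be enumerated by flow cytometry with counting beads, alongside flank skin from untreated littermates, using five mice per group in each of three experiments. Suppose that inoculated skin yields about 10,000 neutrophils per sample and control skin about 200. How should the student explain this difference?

I need to trace what the inoculated skin experiences that the control does not. Besides virus, it receives clipping, Veet, abrasion and the inoculum's carrier, all under anaesthesia. Abrasion concerns me most. Damaged keratinocytes release IL-1α and other alarm signals, and the broken barrier admits skin bacteria. Neutrophils arrive within an hour or two and are plentiful by six hours. Veet adds to this because its alkaline thioglycolate attacks the epidermal barrier as well as hair.

Could that be large enough to matter? The excess is about 9,800 cells, while a millilitre of mouse blood contains very roughly a million neutrophils. Recruiting the equivalent of about ten microlitres of blood, or somewhat more allowing for recovery losses, is easily within reach of a superficial wound. Meanwhile, at six hours the virus has barely progressed through its first replication cycle. Incoming virions and cell debris in the stock can provoke inflammation, but I have no reason to assume they outweigh the injury.

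I also wonder whether collagenase digestion releases cells more readily from damaged skin, which counting beads would not correct. That might shift recovery modestly, but it is an implausible explanation for a fiftyfold difference. The neutrophil influx is probably real.

The student should therefore say that the whole inoculation procedure recruited neutrophils, with much or possibly nearly all of this early influx likely due to wounding and depilation. The fiftyfold rise cannot be assigned to HSV-1. The necessary comparison is with mice anaesthetised, clipped, depilated and abraded identically, then given a matched virus-free preparation from uninfected cells. I would expect those mice also to yield thousands of neutrophils, and only the excess above them would measure the viral contribution. Depilating a few days beforehand and adding later time points would make that contribution easier to resolve.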